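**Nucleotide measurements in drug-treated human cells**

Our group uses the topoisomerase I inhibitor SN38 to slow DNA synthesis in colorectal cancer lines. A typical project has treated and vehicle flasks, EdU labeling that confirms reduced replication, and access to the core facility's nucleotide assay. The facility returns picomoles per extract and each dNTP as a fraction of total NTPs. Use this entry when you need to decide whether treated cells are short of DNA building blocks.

1. **Write down separate predictions for production and use.** SN38 obstructs replication without directly targeting ribonucleotide reductase. Production can therefore outlast demand, and some dNTPs should accumulate, possibly mainly dATP and dTTP.

2. **Set up several doses and harvest times.** Include the gentlest treatment that reduces EdU incorporation, because it will be least affected by death.

3. **Measure viability, intact cell number and DNA content in parallel flasks.** Dead cells can add to a pellet after their nucleotides have escaped, making the survivors appear depleted.

4. **Extract equal cell numbers quickly in ice-cold 10% trichloroacetic acid with 15 mM MgCl₂.** Cold acid stops enzymes from altering the pools. Request all four dNTPs and all four NTPs from each extract.

5. **Calculate summed NTPs per intact cell before reading the facility's fractions.** This is the most important step. SN38 can roughly double or triple major NTPs, and a doubled denominator makes an unchanged dNTP appear halved. Falling NTPs create the opposite error.

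6. **Choose the comparison accordingly.** If NTPs per intact cell move either way, divide each dNTP amount by the intact cells extracted and compare with vehicle. Only if they are stable should you use R = (dNTP/ΣNTP with drug) ÷ (dNTP/ΣNTP with vehicle).

7. **Judge the four dNTPs as a set.** Increases in most argue against general starvation, while several large decreases suggest limited supply. One small decrease might affect forks but does not establish reductase inhibition.

8. **Record absolute amounts and cell cycle profiles with your conclusion.** A buildup in early S phase can change the culture's average pools by itself.

9. **Repeat these checks for each new line.** Findings differ among laboratories, including which dNTPs rise, so accumulation may not hold in your cells.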